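Dear colleague,

When does a disappointing average call for a closer look rather than more data?

Think of frozen cartilage beads thawed directly into medium without serum. Their outer cells can die, probably from the sudden fall in protein osmotic pressure, and leave poor seams when the beads fuse. Counting survivors across whole beads barely registers this thin layer.

Think also of testing whether the kinase Akt strips a subunit from a complex. It touches so few of the complexes that a bulk sample looks unchanged, while a sample captured through Akt shows the loss. More replicates would help neither measurement, because each blends the informative part with something else.

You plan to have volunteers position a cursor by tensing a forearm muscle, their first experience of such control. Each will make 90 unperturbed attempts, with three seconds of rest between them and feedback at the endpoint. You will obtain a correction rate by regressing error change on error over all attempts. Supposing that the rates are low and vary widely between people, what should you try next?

Your informative part, like the bead's surface or the captured complexes, is a subset: the attempts made after the muscle-to-cursor mapping is known. The remainder differs from those cases in overwhelming by size of error, even when it is brief. In ordinary reaching, such large, one-sided learning errors depress the rate, more so for a worse first guess. I suspect the same here, and you might wrongly dismiss muscle control as hard to correct.

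Before recruiting anyone else, recalculate from each person's steady state. Find the 95% confidence interval of the robust mean of their final ten errors. Step the starting point back one attempt at a time, all the way, and choose the narrowest interval. Refit robustly in that window, with an intercept. If learning was responsible, the rates should rise. If the plotted errors are still drifting at the end, lengthen the session before trusting any window.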